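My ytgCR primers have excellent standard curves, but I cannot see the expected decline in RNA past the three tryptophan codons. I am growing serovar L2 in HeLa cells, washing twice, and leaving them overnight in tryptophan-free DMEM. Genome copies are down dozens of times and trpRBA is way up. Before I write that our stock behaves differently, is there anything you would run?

Add 120 µM indolmycin to that tryptophan-free DMEM, from hour 8 to hour 28 of infection, to block tryptophanyl-tRNA charging. Medium alone can produce your genome and trpRBA results without polarizing ytgCR, so neither shows that starvation was severe enough.

Run fed cultures and tryptophan-free vehicle cultures in parallel, and verify that the drug pushes ytgD:ytgA below their values. That is your evidence that polarity occurred. Then compare 2^(Ct5′ − Ct3′) for ytgCR. Suspect your stock only if this ratio stays flat despite a responding control, and titrated interferon-gamma gives the same answer.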